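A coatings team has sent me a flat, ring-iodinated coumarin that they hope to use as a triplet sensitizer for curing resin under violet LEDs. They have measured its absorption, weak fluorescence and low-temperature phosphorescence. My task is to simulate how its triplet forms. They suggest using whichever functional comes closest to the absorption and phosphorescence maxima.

Those two maxima probably test only ππ* states, which barely feel each other through spin–orbit coupling. With iodine on the ring, I expect couplings of hundreds of cm⁻¹ to much higher states that move an electron from its in-plane lone pair into π*. A functional with little exact exchange, such as B3LYP, may win the team's test yet place these charge-transfer states over 1 eV too low. Half the gap means about four times the mixing, so their position has to govern my choice.

Experience here comes from iodinated BODIPYs and is thin. I need to establish which states matter in a coumarin myself.

1. I'll build an ADC(2) reference at the ground-state minimum, starting with ten roots per spin and extending it until the iodine nπ* and lowest C–I πσ* and nσ* states turn up. I'll inspect the orbitals so that I don't mistake the carbonyl lone pair for iodine's.

2. I'll run B3LYP, BHLYP and M06-2X with the reference's triple-zeta basis and iodine pseudopotential, applying Tamm–Dancoff wherever production would.

3. I'll align states by character and record energies, order, couplings and the overlap Λ = Σ c_ia² ∫|φ_i||φ_a| dr, summed over occupied–virtual pairs with normalized amplitudes c_ia. Values under 0.3 flag charge transfer. My rough guides are 0.15–0.2 for iodine nπ* states, whose singlets and triplets nearly coincide, and 0.45–0.75 for ππ*.

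4. I'll eliminate candidates that seriously undershoot the iodine nπ* or σ* energies, then judge the rest on order and energy for both spins. An S1 overshoot of 0.4 eV or so is tolerable. The team can have a separate B3LYP absorption spectrum.

5. I'll size the trajectory state space to reach the strongly coupled upper states, although the LED cannot excite them directly.

6. I'll track energies and couplings on the way to the relaxed excited geometry, with ADC(2) spot checks if time permits. I'll also bend the molecule out of plane, since that lends iodine character to the ππ* states and strengthens their coupling.

My report will call the crossing time provisional until I have tested its sensitivity to the functional.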